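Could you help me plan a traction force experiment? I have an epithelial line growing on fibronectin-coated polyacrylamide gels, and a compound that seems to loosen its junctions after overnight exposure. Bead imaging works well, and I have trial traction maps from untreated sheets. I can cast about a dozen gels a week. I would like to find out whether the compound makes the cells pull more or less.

Most people would compare groups at one matched coverage. But control traction can fall nearly threefold as a sheet closes while treated cells stay level, reversing the answer. Evidence for this is narrow, so test your line.

Run vehicle and compound together at about 80% coverage and fully closed, varying seeding so that timing stays equal. Use three gels per condition in at least three independent experiments. Calculate ln(treated traction/control traction) at each coverage, then the difference between those values with a confidence interval across experiments. Plot absolute traction against coverage to see which group changes.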